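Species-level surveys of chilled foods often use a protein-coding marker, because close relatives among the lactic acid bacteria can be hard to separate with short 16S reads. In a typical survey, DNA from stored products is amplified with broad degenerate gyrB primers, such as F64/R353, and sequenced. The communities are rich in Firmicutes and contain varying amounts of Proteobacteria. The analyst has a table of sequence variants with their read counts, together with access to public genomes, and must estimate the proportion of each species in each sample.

A table built from gyrB matches alone would overstate Proteobacteria and Lactobacillus sakei, and would understate several other Firmicutes severalfold. The reason is that the primers also copy the related gene parE, to an extent that depends on the taxon. Around 60–95% of reads from Carnobacteriaceae, Leuconostocaceae and Brochothrix are parE, against about 30% for L. sakei. Proteobacteria give only gyrB.

Removing a share p of a species' reads reduces its count by a factor of 1 / (1 − p). A share of 90% thus means a tenfold loss, whereas 30% means only a 1.4-fold loss. Converting to percentages cannot cancel such unequal losses. Both genes must be counted.

Begin by collecting gyrB and parE from multiple genomes per expected species. Trim each sequence to the amplified region and record its gene and species. Classify the variants against both genes at once, choosing identity thresholds from the distances within and between reference species. A fixed 98% threshold can exclude genuine strains, whose gyrB identity may be just 94–95%.

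Then calculate:

Species abundance = (species gyrB reads + species parE reads) / (all gyrB and parE reads in the sample).

No division by two is needed, since summing does not in practice inflate the species rich in parE. The genes are separated only for lineage counts, where a single strain could otherwise appear twice.

Two checks follow. First, parE / (gyrB + parE) should be reasonably constant for a species across samples, and large departures suggest sparse reads or wrong assignments. Second, compare the estimates with a mock community and, for some samples, with genus-level 16S data or species-specific qPCR. For the latter, regress log(proportion × total load) on the log qPCR estimate and examine each species' residuals.

The estimates remain semiquantitative, and an uncharacterised genus can be missed altogether, so unfamiliar communities need a second marker. Remeasure the shares whenever primers or PCR conditions change.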